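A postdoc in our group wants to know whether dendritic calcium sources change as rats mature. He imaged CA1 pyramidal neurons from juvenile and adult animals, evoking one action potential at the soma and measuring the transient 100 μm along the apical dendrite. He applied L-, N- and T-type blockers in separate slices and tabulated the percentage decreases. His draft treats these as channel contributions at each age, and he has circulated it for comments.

The draft needs a measurement of the dendritic spike under each drug at each age. In proximal mouse layer-5 dendrites, ML218 plus NNC 55-0396 lowers the spike, probably inflating the T-type estimate. N-type block there removes BK activation, widening the spike enough to increase calcium. Support is limited and differs among labs, so he must find out what happens in rat CA1. An apparent age difference could reflect different spike responses.

He should begin by recording calcium at about 20 kHz with 2 mM Cal-520FF, fitting ΔF/F with a product of sigmoids, and differentiating to estimate the current's timing.

The essential addition is voltage imaging at 100 μm with matching drug delivery, in separate cells if necessary. He should fill with JPW1114 for 30 minutes, repatch dye-free, acquire at 20 kHz, correct for bleaching, and average about four trials. He need not calibrate in millivolts.

With 8–10 cells per condition, he should compare heights, then subtract peak-aligned control traces from drug traces. Differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak are judged against prestimulus noise. Broadening in the earliest interval points to tight BK coupling.

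Wherever calcium increases or early broadening appears, he should give 1 μM iberiotoxin, add the blocker, and calculate 1 − (signal with both)/(signal with iberiotoxin). A sign opposite to that with the blocker alone supports coupling, and a similar decrease suggests little BK distortion. Either value refers to the broadened spike.

Wherever the spike gets smaller, he should report that spike and calcium both fell, assign no share, and try a chemically unrelated blocker.

Only selective drugs that leave the local spike intact yield approximate contributions. Until he has voltage data, his table should show drug-sensitive fractions, acknowledge possible spike changes, and rank no subtypes.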